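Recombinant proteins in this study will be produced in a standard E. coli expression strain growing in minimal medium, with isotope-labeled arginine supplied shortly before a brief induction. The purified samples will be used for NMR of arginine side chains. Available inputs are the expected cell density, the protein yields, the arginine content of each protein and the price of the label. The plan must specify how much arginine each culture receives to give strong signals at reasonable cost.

The labeled fraction follows a sigmoid in non-auxotrophic E. coli: it is low through about 40 mg/L of arginine and greater than 85% at 80–120 mg/L. Summing cellular and product demand gives only 30–50 mg/L, which is insufficient even with feedback inhibition and ample glucose and ammonium.

Cultures will accordingly receive 80 mg/L of free arginine, or 100–120 mg/L where margin matters. Any savings will come from smaller volumes at unchanged concentration. Since this behavior has not been reproduced uniformly, we will verify incorporation in a small batch against an unlabeled reference before scaling up.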